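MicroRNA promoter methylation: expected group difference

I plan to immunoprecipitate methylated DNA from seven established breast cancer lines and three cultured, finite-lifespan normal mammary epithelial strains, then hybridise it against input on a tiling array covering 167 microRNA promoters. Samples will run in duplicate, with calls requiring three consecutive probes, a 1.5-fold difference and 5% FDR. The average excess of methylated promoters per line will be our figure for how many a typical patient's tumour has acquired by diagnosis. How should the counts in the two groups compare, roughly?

I start with the direction of the difference. Breast cancers commonly gain methylation at CpG-rich promoters, and immunoprecipitation detects dense methylation well. Some microRNA promoters are normally methylated in mammary epithelium, so I expect a baseline in the normal strains and more in the cancer lines.

What concerns me is converting that excess into a number for patients. Established lines have undergone years of division and selection in culture, during which promoters can accumulate methylation, particularly at genes that are dispensable in a dish. Finite-lifespan strains have had far fewer doublings, so subtracting them does not remove this contribution. It would need to be a small fraction of the excess for the proposed figure to hold, yet lines generally carry substantially more CpG island hypermethylation than primary tumours. It could plausibly be as large as the excess that arose in the patient.

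I also wonder which tumours these lines represent. Many common breast lines came from metastatic effusions, often after treatment, and only a minority of tumours establish in culture. Even their original methylation may therefore differ from that of a typical tumour at diagnosis. Your calling thresholds cannot separate these histories, because methylation acquired later is just as real on the array.

As a rough estimate, I would expect a few tens of methylated promoters per cancer line, perhaps twice the normal count or more, with wide variation between lines. I would report that as a cell line excess, because it will probably overstate what a typical tumour has acquired by diagnosis, possibly severalfold. To get the patient figure, I would measure untreated primary tumours against normal breast epithelium, using microdissection or accounting for tumour purity. The lines remain useful for choosing candidate promoters.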